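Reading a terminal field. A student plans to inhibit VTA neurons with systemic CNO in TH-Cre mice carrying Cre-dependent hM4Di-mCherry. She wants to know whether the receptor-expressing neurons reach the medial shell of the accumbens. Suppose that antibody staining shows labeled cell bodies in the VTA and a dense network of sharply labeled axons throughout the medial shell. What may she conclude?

Marking this result inconclusive until a second reporter had been examined would discard good evidence. Fusion staining can mislead when faint or missing label is taken to mean that a region escapes systemic CNO, because the fusion can reveal less striatal territory than unfused mCherry does. Here the region in question is full of clearly stained axons. Whatever might go undetected elsewhere, those fibers belong to neurons that make the receptor. She should photograph the field and report that the hM4Di-expressing neurons project to the medial shell.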